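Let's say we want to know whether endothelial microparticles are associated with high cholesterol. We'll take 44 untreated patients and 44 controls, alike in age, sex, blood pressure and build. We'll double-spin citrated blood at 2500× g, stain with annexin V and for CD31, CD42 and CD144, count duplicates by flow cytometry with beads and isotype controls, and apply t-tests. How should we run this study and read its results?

Besides any difference in microparticles, the patients' plasma contains more lipoprotein, so background need not cancel between groups. LDL, at roughly 25 nm, is too small to register individually on a conventional cytometer. Chylomicrons and large VLDL can enter the scatter gate and survive both spins, but to mimic an association they would have to appear marker-positive or cause substantial coincidence. With fasting samples, adequate dilution and fluorescence gating, that is unlikely unless triglycerides are markedly raised.

Platelet fragments also carry CD31 and may be more abundant in patients. Double spinning and CD42 exclusion should remove most of this contribution, while CD144 provides a more specific endothelial check.

The study can therefore proceed. Collect fasting blood, record triglycerides, and process both groups identically within about two hours. Stain with spun antibodies in calcium buffer containing hirudin to prevent clotting. In a subset including the most lipid-rich samples, confirm that counts scale with dilution and disappear with detergent. Compare bead-derived concentrations of annexin V-positive, CD31-positive, CD42-negative events, log-transformed if skewed. Higher patient counts, corroborated by CD144, would support an association between high cholesterol and detectable endothelial microparticles, without establishing cause.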